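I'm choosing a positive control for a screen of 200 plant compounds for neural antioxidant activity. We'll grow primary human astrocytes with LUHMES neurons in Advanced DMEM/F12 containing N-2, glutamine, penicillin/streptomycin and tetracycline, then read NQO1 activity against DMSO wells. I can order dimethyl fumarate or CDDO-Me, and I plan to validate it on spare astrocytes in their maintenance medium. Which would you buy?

Buy CDDO-Me, and use it first to choose your medium. Either compound should pass your proposed validation, yet both give roughly no induction in LUHMES co-cultures in your screening medium. That medium also lifts the astrocytes' resting NQO1, which you would miss after dividing by DMSO wells.

1. Set up astrocytes alone in maintenance medium, screening medium and Neurobasal containing 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Let them settle in these for 24 hours.
2. Add 10 nM CDDO-Me or 0.1% DMSO for 30 hours.
3. Read dicoumarol-subtracted activity with 1 and 2 µg protein, comparing the DMSO values across media as well as induction.

Failure everywhere calls for checking compound, assay and replication. Induction only at the lower loading calls for dilution. If just the screening medium fails, try the Neurobasal recipe before stripping out supplements or adding wells.

Rescue with neurons present isn't assured, so take a medium that preserves induction into a small co-culture pilot. Start screening once the neurons differentiate and the control induces there.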